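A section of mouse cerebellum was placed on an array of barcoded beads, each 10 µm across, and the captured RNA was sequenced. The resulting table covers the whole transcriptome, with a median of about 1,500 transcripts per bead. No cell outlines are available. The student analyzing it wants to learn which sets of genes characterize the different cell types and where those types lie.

**1. When do cell-sized units give poor signatures?**

Independent component analysis (ICA) finds signatures from genes that vary together. When imaging data from a few hundred genes are cut into 10 µm squares, each square may hold too few transcripts to show that shared variation. Components can then describe single genes, and squares of about 40 µm are a better start.

**2. Should these beads be pooled first?**

No. They sample the whole transcriptome and typically hold about 1,500 transcripts, so many markers of a cell type can appear on the same bead. Pooling would blur the thin cerebellar layers unnecessarily.

**3. How should the student proceed?**

The student should analyze the beads at their native size. After removing nearly empty beads, normalize with sctransform and run FastICA with about 100 components. Orient each so its most extreme weight is positive, and keep those with kurtosis above 3. Annotate them from their maps and the genes loading at least three standard deviations from the mean. Merge duplicates, discard artifacts, and locate cell types by their component weights.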